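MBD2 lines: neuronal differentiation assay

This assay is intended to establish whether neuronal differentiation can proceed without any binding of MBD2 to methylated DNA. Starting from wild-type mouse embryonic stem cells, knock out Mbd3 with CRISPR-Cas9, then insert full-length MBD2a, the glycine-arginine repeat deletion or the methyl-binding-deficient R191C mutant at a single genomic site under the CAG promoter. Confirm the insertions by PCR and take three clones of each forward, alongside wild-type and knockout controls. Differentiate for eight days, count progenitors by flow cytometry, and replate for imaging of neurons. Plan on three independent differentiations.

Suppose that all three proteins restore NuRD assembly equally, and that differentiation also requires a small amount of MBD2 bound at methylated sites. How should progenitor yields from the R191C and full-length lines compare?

Imagine that your controls all behave: wild-type cells differentiate, the knockout fails and full-length MBD2a rescues. If R191C also rescues, you might conclude that methyl binding is dispensable. Working backwards, though, you only knocked out Mbd3. Every line still has both endogenous Mbd2 alleles, making protein that binds methylated DNA normally, and none of your controls reveals its contribution.

Could there be too little to matter? Endogenous MBD2 is relatively scarce in ES cells, and evidently cannot replace MBD3 if the knockout fails. But supporting the bulk of NuRD assembly takes much more protein than the small methyl-bound pool you suppose is needed. R191C can supply the assembly while native MBD2 supplies that pool. Overexpressed R191C might compete for NuRD partners, but it cannot readily displace native MBD2 from methylated DNA, and it would have to suppress the functional pool almost completely to block differentiation. That is less likely than the two complementing each other.

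I would therefore expect R191C and full-length lines to give similar progenitor yields, both well above the knockout, even though methyl binding is required. As designed, the assay cannot establish that differentiation proceeds without it. Put the constructs into an Mbd2/Mbd3 double knockout, confirm that all endogenous MBD2 isoforms are gone, and check that R191C has lost enrichment at methylated sites, since even slight residual binding could suffice. In that background, your assumptions predict that full-length MBD2a will rescue and R191C will stay near knockout levels.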